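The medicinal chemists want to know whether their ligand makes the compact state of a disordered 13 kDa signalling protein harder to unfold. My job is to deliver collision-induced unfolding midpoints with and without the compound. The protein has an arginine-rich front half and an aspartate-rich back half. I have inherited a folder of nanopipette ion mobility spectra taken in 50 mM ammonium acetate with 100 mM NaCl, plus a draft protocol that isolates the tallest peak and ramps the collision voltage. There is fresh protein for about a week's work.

A midpoint will answer their question only if the ions start compact, so the buffer comes first. The inherited mixture has an ionic strength of 150 mM, from I = ½Σcᵢzᵢ² over all ionic concentrations and charges. That should mask much of the attraction between the two halves, whatever sodium later sticks to the ions. The tallest peak may well be highly charged and already extended, leaving little to unfold.

I will move both samples into 20 mM ammonium acetate without NaCl and match any salt brought in with the ligand. Before ramping, I will measure mobility across all charge states in the old and new buffers, holding the emitter size and gentle source settings steady. Adding the unit-area cross section distributions, each weighted by its intensity share, will show whether the compact fraction grows across replicates.

Then I will isolate the same intense, low charge state for free and bound protein, verifying that both begin compact. The evidence for this buffer choice is slim and does not cover unfolding curves, so I will pilot one ramp first.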